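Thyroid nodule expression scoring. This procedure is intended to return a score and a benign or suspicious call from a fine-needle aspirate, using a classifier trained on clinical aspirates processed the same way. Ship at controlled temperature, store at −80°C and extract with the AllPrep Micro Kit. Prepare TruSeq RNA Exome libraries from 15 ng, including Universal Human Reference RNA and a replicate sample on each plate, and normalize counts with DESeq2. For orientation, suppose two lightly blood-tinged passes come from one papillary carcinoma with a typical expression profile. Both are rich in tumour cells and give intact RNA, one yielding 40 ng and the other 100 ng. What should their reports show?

A tumour cell drawn into the needle loses its blood supply and neighbours, then begins to cool. If left alive for tens of minutes, it would induce stress genes and eventually degrade its RNA. With the usual prompt transfer into preservative, however, transcription stops before much can change, and controlled shipping and freezing hold that state. The intact RNA is consistent with good handling, and the training aspirates experienced the same sequence, so modest handling responses are already represented in the classifier.

Blood cells make the same journey and contribute their own transcripts. To mask a typical papillary signature, they would have to supply a large share of the RNA, probably most of it. Whole blood yields roughly a few nanograms per microlitre, and a light tinge plausibly represents a microlitre or less. That amounts to perhaps a tenth of the 40 ng sample at most, and less of the 100 ng sample. Tumour transcripts therefore dominate both, and similar traces of blood would have been common in training.

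After extraction, each library receives the same 15 ng. A given transcript thus meets essentially the same reaction conditions whichever pass it came from, and normalization adjusts for sequencing depth.

Both reports should read suspicious, with similar scores that differ only by ordinary sampling and technical variation. The 100 ng pass should not score as more malignant because it yielded more RNA.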